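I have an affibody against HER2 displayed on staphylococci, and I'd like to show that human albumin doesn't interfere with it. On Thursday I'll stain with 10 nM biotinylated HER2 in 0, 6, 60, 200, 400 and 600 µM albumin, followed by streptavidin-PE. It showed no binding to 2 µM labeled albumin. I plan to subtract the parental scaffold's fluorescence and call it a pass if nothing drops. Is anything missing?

Add an unrelated HER2 binder with no albumin affinity, perhaps a DARPin, at all six concentrations. Concentrated albumin can lift the signal of cells that capture target without affecting the parental scaffold. Subtraction leaves that lift in place, so a curve that never drops could still hide competition. Your 2 µM test cannot exclude weak binding at 600 µM.

Keep the parental scaffold, add a binder of an irrelevant target, and verify that your display tag ignores albumin. If those negatives brighten, investigate nonspecific staining first.

If they stay flat and both HER2 binders climb together, report retained binding, without claiming better affinity. If the affibody falls while the reference holds or climbs, suspect competition.

For a rough number, subtract background, divide by display level, and divide each result by that clone's zero-albumin value. Then divide the affibody's ratio by the reference's. A quotient near one means similar tolerance. The rise is thinly documented and this correction is unvalidated, so aim for similar HER2 occupancy and confirm with a second reference.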